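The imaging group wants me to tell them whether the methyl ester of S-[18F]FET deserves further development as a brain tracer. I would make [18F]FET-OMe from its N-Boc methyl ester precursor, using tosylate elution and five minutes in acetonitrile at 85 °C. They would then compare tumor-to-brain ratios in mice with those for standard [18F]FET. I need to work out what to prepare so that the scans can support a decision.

A Boc methyl ester of this type comes out of heated labeling nearly racemic, even with tosylate as the eluent. The mice would receive almost as much R as S, whereas standard FET is essentially one enantiomer. I could not assign a difference in contrast to the ester, and we might abandon a good candidate.

Swapping eluents will not rescue this, so my first move is to try an N-trityl analog, keeping the methyl ester that the tracer needs. Success is not assured, because the trityl precursor that stays pure also has a tert-butyl ester and differs in other ways.

I need enantiomeric excess, ee = 100 × (S − R)/(S + R), before and after labeling, from a chiral HPLC method that resolves a racemic standard. If the esters coelute, I will hydrolyze the product in 6 M HCl at 120 °C for 10 minutes alongside a standard of known ee, neutralize, and use a teicoplanin column. The methyl ester precursor hydrolyzes to complex mixtures, so a similarly made fluoroethyl analog will supply my starting estimate.

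I am postponing the scans until I have product with high measured ee.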